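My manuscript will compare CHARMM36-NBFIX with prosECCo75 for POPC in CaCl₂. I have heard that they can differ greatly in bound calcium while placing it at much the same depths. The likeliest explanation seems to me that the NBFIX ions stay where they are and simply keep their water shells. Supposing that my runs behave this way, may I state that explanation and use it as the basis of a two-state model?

You can state the effect: NBFIX binds far fewer calcium ions to POPC while changing the density profile only slightly. Your explanation is unproven, so do not assert it or build on it yet.

To see why, call an ion a contact ion if it is within 0.325 nm of any phosphate or carbonyl oxygen. Each histogram bin collects both classes, giving

ρ(z) = ρcontact(z) + ρother(z).

Subtracting one model from the other at equal bulk concentration gives

Δρ(z) = Δρcontact(z) + Δρother(z).

Your proposal requires the last two terms to cancel at each depth. But if contact ions form a modest share of the total, most could leave the interface while Δρ stayed small. NBFIX does deplete interfacial calcium, particularly at higher concentrations, so this may account for the lost contacts instead.

Histogram the two classes separately to see whether noncontact density rises where contact density falls in your runs. Base the manuscript on contact ions per lipid against bulk concentration, and present retained hydration only as a possibility.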